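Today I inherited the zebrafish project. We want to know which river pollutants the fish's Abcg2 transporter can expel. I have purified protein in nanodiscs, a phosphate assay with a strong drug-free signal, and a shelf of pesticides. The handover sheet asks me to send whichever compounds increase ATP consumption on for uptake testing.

That filter could discard substrates. Any cargo whose cycle is slower than the empty one lowers hydrolysis. With human ABCG2, topotecan switches from stimulating in liposomes to slowing in nanodiscs, probably because closure takes longer. Smaller estrone-3-sulfate still stimulates those discs, so their high baseline can move either way.

I'll keep decreases as well as increases, retest across concentrations in proteoliposomes, and classify by ATP-dependent uptake. Flat responses stay unresolved. The human precedent is slim, so I need both formats to learn whether the fish protein behaves similarly.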